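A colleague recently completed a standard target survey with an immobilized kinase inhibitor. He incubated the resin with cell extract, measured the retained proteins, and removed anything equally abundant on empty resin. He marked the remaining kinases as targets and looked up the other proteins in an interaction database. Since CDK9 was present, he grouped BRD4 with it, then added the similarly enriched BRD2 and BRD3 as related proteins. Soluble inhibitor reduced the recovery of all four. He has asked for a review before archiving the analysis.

Reclassify BRD2, BRD3 and BRD4 as putative direct binders, probably through their bromodomains, and state that indirect capture is not excluded. The database lookup had no way of revealing that a kinase inhibitor can also engage acetyl-lysine pockets.

The decisive observation is the one he treated as an afterthought. BRD4 recruits CDK9-cyclin T through a C-terminal motif that is absent from BRD2 and BRD3, whereas all three have bromodomains. Their joint enrichment thus favors binding to the ligand. CDK9 adds little evidence, since inhibitor resins often capture it in its own right. His reading would have been sound if BRD4 had come with CDK9 and cyclin T while the other two were measurable in the extract but unenriched.

He should also look up his compound. VI16743 and linkable SB203580 enrich the whole trio, and bisindolylmaleimide X, CTx0294885 and linkable dasatinib do so less strongly. Those precedents rest on enrichment alone, but their chemical variety cautions against dismissing a compound because it has no familiar acetyl-lysine mimic.

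The empty resin was the right control and should stay. Filtering against a kinase-inactive analogue might remove real bromodomain targets.

His competition result demonstrates specificity, but it would look the same for direct and indirect capture. He needs to expand it into a dose series and run two more beside it, one with a BET bromodomain inhibitor and one with a selective CDK9 inhibitor or MgATP. Proteins that respond to the BET inhibitor yet remain after CDK9 has gone can be reported as supported direct binders. Any that mirror CDK9 under kinase-selective competition can return to the partner group.

Before quoting affinities, he should account for depletion with a repeat pulldown of the vehicle flow-through. Multiplying each soluble-inhibitor EC50 by the repeat intensity divided by the original intensity gives the apparent Kd.

Site confirmation requires pocket mutants, such as BRD4 Y97A for bromodomain one and Y390A for bromodomain two. If the resin used for validation engages both, he should expect it to understate the potency of a single-domain competitor, possibly by more than tenfold.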